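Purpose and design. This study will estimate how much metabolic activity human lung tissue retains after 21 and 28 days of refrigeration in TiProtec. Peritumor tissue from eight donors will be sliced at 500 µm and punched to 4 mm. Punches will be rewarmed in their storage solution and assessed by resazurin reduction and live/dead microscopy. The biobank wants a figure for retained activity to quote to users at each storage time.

Storage formulation. All punches will be stored without deferoxamine and LK 614, as this choice has a severalfold effect on the estimate. In human lung slices kept cold for three to four weeks and rewarmed in their storage solution, these iron chelators lower metabolic activity measured with the resazurin reagent Alamar Blue. Complete TiProtec is the default for up to two weeks, but its performance then does not reveal the later penalty. We expect about half of fresh activity at day 28 without chelators, roughly five times as much as with them.

Handling and measurement will follow four steps.

1. Punches will rest overnight in culture medium, and three per donor per storage time will be assayed for baseline activity.
2. Each will be stored at 4 °C in 500 µL chelator-free TiProtec with 1% penicillin/streptomycin, with no solution changes.
3. On its assigned day, each will be rewarmed in that solution for 3 h at 37 °C.
4. For both baseline and final assays, punches will be shaken individually for 2 h at 37 °C in 445 µL warm phenol-red-free DMEM/F-12 plus 5 µL Alamar Blue. Fluorescence will be read at 560/590 nm alongside tissue-free blanks.

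Primary outcome. Percentage retention will be calculated as 100 × (final fluorescence − final blank)/(baseline fluorescence − baseline blank). Triplicates will be averaged within each donor, and the donor will be the unit of analysis.

Secondary outcome. Live/dead staining of parallel punches will be summarized separately. It reports esterase activity and membrane integrity, and slices can stain alike while differing severalfold in metabolism. A high live fraction will therefore not override a low primary outcome.

Reporting. The biobank will quote mean retention at days 21 and 28, with 95% confidence intervals across donors, and describe it as Alamar Blue activity just after rewarming in chelator-free TiProtec.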